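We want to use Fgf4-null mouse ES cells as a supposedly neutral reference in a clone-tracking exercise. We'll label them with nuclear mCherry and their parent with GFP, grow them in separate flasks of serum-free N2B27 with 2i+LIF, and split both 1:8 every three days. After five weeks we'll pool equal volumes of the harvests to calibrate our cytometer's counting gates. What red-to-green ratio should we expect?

Best answer: Equal volumes give equal numbers only if the lines have kept pace through every passage. You are taking that on trust for a mutant in a stripped-down medium. Showing that cells can retain their identity without a factor doesn't show that they multiply equally fast, and identical dilutions compound any difference.

Your red cells lack FGF4, so be prepared for them to be the minority, perhaps by a lot. Purely as arithmetic, expanding fourfold while being split eightfold halves a culture's density at each passage. If you assumed 1:1, you could blame the red detector or reporter silencing for cells that were never there.

Fgf4-null cells can slow severely during extended culture in serum-free 2i+LIF. You might expect the MEK inhibitor to make FGF4 irrelevant, but the slowdown occurs with it present, and the cause is unknown. The evidence is one laboratory's practical observation, so nobody can give you a ratio or an onset.

Keep the red line on fibronectin in 2i+LIF plus 10% fetal bovine serum from the start, with the usual 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Serum may not restore the full rate, so split no more thinly than the measured fold expansion. Take the serum away at least one day before the run, and mix by counted cell number.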